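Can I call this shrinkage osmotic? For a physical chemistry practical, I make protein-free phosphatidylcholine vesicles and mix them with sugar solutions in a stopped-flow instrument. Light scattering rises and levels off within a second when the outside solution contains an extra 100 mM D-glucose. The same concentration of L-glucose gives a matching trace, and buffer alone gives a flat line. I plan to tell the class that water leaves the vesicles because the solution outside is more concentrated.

The customary reading is that equal effects of D- and L-glucose mean osmosis, and its weakness is that the two also share chemical reactivity. That matters when living cells or animals are exposed to them, because both sugars may provoke a response unrelated to water movement. In that setting, you need equimolar sorbitol before assigning a cause.

Your sample, however, is a protein-free phosphatidylcholine membrane. It has no receptors or signaling pathways, and the lipid has no free amino groups to glycate. Water crosses it quickly, whereas very little glucose crosses during a one-second recording. There is no plausible sugar response here for L-glucose to imitate, so your explanation is right and you do not need another solute to defend it.

Go ahead with the normal analysis. Average several shots for each solution, subtract the buffer trace, and fit the rise to obtain a shrinkage rate. Keep the temperature and vesicle batch constant. You can tell the class that the traces match because both sugars create the same osmotic gradient.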